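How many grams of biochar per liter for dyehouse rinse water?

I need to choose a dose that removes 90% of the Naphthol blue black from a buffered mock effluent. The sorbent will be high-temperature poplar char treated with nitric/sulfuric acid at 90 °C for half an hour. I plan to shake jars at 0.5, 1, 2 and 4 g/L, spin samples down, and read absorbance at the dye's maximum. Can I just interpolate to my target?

First establish that those readings track dissolved dye, or you risk underdosing. Char treated that hard can move this dye's peak some 35 nm redward, making dye that is still present look removed. It can also tint the water brown, which hides removal. A char-only blank fixes just the tint.

At each dose, shake char in dye-free buffer as you would for the real jars. Centrifuge, verify the pH, and split the liquid. Spike one half with known dye and use the other as the blank. Overlay the blank-subtracted spectra of the spiked half and the jar supernatant on dye in buffer. If released matter, ions or a pH change are altering the dye, the spiked half exposes it to them with no solid to remove it.

A dose passes when the spike reads correctly and every measurable band agrees in shape and position. Removal is then 100 × (initial − corrected final concentration)/initial. Chromatography could supply values for failed doses if it proves able to recover known spikes. Interpolate to 90% only between validated points.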